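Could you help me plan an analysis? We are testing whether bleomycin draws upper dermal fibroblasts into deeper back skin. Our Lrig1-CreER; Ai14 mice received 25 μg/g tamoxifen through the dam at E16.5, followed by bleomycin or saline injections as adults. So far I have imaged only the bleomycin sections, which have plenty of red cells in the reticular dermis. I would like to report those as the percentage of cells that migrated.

Image the saline group before calling any cell a migrant. With efficient E16.5 induction, Lrig1-CreER labels reticular fibroblasts even in untreated skin, so your proposed count would credit bleomycin with the baseline.

Start by confirming efficiency in an untreated pilot litter. Your dose and sensitive reporter make efficient labelling likely, but do not guarantee it. A sparse trace shows mostly arrector pili and dermal papilla. An efficient one also shows papillary fibroblasts, a heavily labelled dermal sheath, reticular fibroblasts and the odd Sca1+ cell in otherwise largely negative fat. Use uninduced animals to assess leak, and exclude nobody for reticular signal.

Next, calculate red PDGFRα+ cells divided by total PDGFRα+ cells for every compartment in every mouse. Give the sheath its own tally, since sheath cells along deep follicles would inflate the reticular count. Likewise, tally mature adipocytes apart from the stromal cells beside them.

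Then make the comparison that matters most. Subtract the mean reticular fraction of identically induced saline mice from that of bleomycin mice, using animals as replicates. An excess supports a treatment effect, although proliferation of resident labelled cells could also produce it.

Stain the deep cells for Sca1. Dlk1 protein is gone by adulthood, and CD26, a papillary marker in newborns, now covers most reticular fibroblasts. Match hair cycle stage between groups too, as Lrig1-expressing fibroblasts rise from scarce in telogen to almost half in anagen.

Because your claim distinguishes two lineages, trace the lower one with Dlk1-CreER at E16.5 as well. In control adult telogen skin, that label should stay deep.

I cannot give you a standard baseline percentage. The evidence comes from few animals without a controlled dose series, and the cause of the deep label is unsettled. Your saline mice must supply that number.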